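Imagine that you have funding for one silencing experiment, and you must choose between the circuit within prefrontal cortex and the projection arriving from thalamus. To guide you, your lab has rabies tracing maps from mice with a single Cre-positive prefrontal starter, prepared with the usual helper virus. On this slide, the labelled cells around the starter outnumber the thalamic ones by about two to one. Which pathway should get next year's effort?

Most of you would pick the bigger count. But helpers leak TVA without Cre, even with split-ATG designs, and correctly pseudotyped tracer then enters untagged neighbours directly. That can rival one starter's local inputs while adding nothing in thalamus.

So before choosing, inject several no-Cre mice identically and wait exactly as long, because labelling builds up. Subtract their mean from your local counts, leaving thalamus untouched. Then subtract the highest control count instead, brain by brain. Does the local circuit still lead? If it does not, these maps give you no firm reason to favour it.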